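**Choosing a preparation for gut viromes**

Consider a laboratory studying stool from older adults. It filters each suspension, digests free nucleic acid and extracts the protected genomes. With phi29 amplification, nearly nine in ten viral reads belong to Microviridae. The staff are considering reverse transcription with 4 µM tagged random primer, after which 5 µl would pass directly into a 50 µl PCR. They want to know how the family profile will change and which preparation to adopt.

Plan for Microviridae to remain as dominant, or slightly more so, and choose the preparation on other grounds. The proposed workflow is a form of sequence-independent single-primer amplification (SISPA). Although it looks like an RNA protocol, it recovers single-stranded DNA viruses from enriched stool without a second-strand step. Reasoning only from phi29's preference for small circles can underestimate their share by an order of magnitude.

First, trace the reagents. The most tagged primer that can reach the PCR is its starting concentration multiplied by the fraction of PCR volume transferred, here 4 µM × 5/50 = 0.4 µM. This suggests a plausible, unverified mechanism. Reverse transcriptase copies accessible single-stranded DNA, adding one tag, and the surviving primer adds the other. Double-stranded genomes stay largely closed during reverse transcription. A second-strand kit should change little, whereas a cleanup might matter.

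Second, match the preparation to the goal. SISPA may yield more viral reads. Phi29 may give longer contigs, more complete genomes and less ribosomal contamination.

Third, split several extracts between the workflows. Compare within each donor, since people generally differ more than enriched preparations do. This local check matters because the evidence is sparse and not all laboratories see the same pattern. Unenriched stool, occasional donors, and protocols using heat denaturation with tagged Klenow extension may give more double-stranded viruses.

Fourth, map reads to the assemblies combined with a gut virus catalog, including RNA virus references. Tabulate families and genome types, then tabulate again without Microviridae and Caudoviricetes so that minor groups become visible.

Finally, test abundance separately. Two methods that may favor the same templates can agree and both be wrong. Use quantitative PCR on unamplified extract, known single- and double-stranded spike-ins, or a library method that accepts single strands without preamplification. Conventional unamplified libraries miss much of the DNA in question.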